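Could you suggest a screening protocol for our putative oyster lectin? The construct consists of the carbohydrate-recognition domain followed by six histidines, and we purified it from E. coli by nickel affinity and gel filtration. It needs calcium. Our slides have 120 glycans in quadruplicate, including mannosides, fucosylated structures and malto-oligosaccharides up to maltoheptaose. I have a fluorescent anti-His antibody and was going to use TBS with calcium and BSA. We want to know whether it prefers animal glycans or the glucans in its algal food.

Run the screen in the buffer you proposed, with no competing sugar, so that every printed glycan has a fair chance to bind.

Malto-oligosaccharide spots need special handling when a lectin is fused to maltose-binding protein (MBP). That tag binds them itself and can stay bound even in 10 mM maltose, which is why such fusions call for the tighter competitor maltotriose, at 10 mM during binding and 1 mM in washes. Your only tag is six histidines, which has no maltodextrin-binding site. Adding maltotriose would gain you nothing and might suppress the glucan binding you want to measure.

1. Prepare TBS at pH 7.4 with 0.1% BSA and 2 mM calcium chloride. Block the slide as its supplier directs.
2. Dilute the lectin to several concentrations, such as 2, 10 and 50 µg/mL. Precomplex it with the anti-His antibody for 15 minutes, keeping their ratio constant, to strengthen weak signals.
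3. Prepare an antibody-only control at the highest antibody concentration you use.
4. Apply each mixture to its own subarray for about an hour in a dark, humid chamber.
5. Wash twice with calcium-containing buffer plus 0.01% Tween-20 and once without detergent, then spin dry.
6. Scan at a setting that leaves the brightest spots unsaturated, and subtract local background.
7. Accept glycans that are positive in all four replicates and negative with antibody alone. Check that their signals rise with lectin concentration or have reached a plateau.

If the malto-oligosaccharides pass these checks, treat them as candidate ligands of the oyster protein, just as you would a mannoside. Compare the glycan families at a concentration below saturation, and confirm the leading hits in solution if you need affinities, because spot brightness also depends on printing density and presentation.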